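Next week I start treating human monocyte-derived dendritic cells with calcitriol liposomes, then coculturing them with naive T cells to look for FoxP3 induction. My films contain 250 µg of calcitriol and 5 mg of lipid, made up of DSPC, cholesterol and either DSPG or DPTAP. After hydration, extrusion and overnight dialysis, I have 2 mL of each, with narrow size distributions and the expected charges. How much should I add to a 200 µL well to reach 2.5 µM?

Make both formulations again using DOPC as the main phospholipid, and measure their calcitriol before choosing a volume. Only about 2% of the drug survives processing in DSPC and cholesterol liposomes, with either of your charged lipids. With unsaturated DOPC, about 60% remains. Size and charge hardly differ between the two, so your measurements so far cannot tell you the dose.

First, estimate the stocks. The concentration in µM is 2.4 × input in µg × retained fraction / volume in mL. Complete loading would give you 300 µM, but your present batches are probably near 6 µM. DOPC should give around 180 µM.

Second, see what fits in the well. At 6 µM, you would need about 83 µL of your 200 µL, bringing in up to 1 mg/mL of lipid. At 180 µM, you need about 2.8 µL. A tolerable amount of the DSPC stock might still make the dendritic cells tolerogenic, yet fall short of inducing FoxP3 in the T cells.

Third, set aside aliquots before extrusion and after dialysis, and run reversed-phase HPLC for calcitriol and lipid. Loading efficiency in percent is 100 × final drug concentration / starting drug concentration, multiplied by final volume / starting volume. Work out lipid recovery the same way. If the lipid is still there and the drug is gone, loading has failed.

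Fourth, add a volume in µL equal to 500 divided by the measured stock concentration in µM. Do this separately for every batch, especially any DSPC ones, whose variation can rival their mean content.

Finally, run free calcitriol at 2.5 µM and empty liposomes matched to each batch's lipid dose.

Your drug-to-lipid ratio suits these estimates, but they come from limited work, so trust your assay over them. Repeat it after refrigeration, because a steady particle size does not show that the drug has stayed inside.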